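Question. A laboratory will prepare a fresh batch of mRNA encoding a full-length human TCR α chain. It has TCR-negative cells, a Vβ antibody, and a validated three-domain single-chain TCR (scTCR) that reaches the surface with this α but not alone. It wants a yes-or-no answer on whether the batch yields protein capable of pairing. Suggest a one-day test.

Model answer. The natural test gives a protein just one available partner. That inflates association compared with settings where others compete for it. Thus nearly any lone α rescues an scTCR, and rejecting a construct for mispairing requires competition from β and Cα, with a CDR3α-silenced version to reveal Vα replacement.

That inflation will probably occur here, but it misleads only when the signal is used to predict pairing in T cells. This laboratory asks whether pairing-competent α is made at all. However favourable the conditions, a batch that makes none cannot rescue anything.

Use simple coexpression. Electroporate the scTCR alone and with the new mRNA, and stain for its Vβ the following day. Surface staining clearly above the scTCR-only background means yes. No competitors or silenced construct are needed.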